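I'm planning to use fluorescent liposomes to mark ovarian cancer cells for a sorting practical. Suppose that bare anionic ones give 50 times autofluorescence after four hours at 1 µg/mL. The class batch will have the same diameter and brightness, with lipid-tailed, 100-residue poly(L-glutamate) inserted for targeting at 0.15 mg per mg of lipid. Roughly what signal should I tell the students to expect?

The lipid tail matters, because it fixes each chain by one end, and at high loading such chains have little room to lie down. They probably extend into a watery brush that obstructs contact, so a particle can lose the binding it had when naked. Some grafts do help: anchored hyaluronan can raise uptake in liver cancer cells rich in its receptor, CD44. The direction has to be learned for each polymer.

Your loading is about the maximum for poly(L-glutamate), and in one ovarian cancer line that format associates about tenfold less than bare liposomes. The tenfold gain comes when it is adsorbed over poly(L-arginine). A gate set for brighter cells could therefore miss most of yours.

Provisionally, tell them six times background. With autofluorescence A, bare signal S and relative association r, the signal is A + r(S − A), here 1 + 0.1 × 49. Before the class, run bare particles at your usual dose beside grafted ones at 1, 3, 10 and 20 times that dose, checking viability and wash background. About ten times the lipid should restore the signal if binding doesn't saturate. If it levels off too low, give the students bare or layered liposomes.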